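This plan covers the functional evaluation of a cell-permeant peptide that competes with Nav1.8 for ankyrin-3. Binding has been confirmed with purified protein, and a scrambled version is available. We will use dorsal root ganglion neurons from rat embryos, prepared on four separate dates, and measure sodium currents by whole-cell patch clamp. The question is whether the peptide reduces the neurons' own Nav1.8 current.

**Rationale.** The primary comparison will use cAMP-stimulated neurons. Displacing ankyrin-3 has little measurable effect at rest, so a simple comparison in untreated medium would probably miss an active peptide. Protein kinase A is thought to send additional channels to the membrane, where ankyrin retains them.

**Allocation.** Most cells will go to stimulated peptide and stimulated scramble, with smaller resting groups for both. Cells per main group will be 16 × (SD/difference)², using our pilot SD. This gives about 80% power for one comparison and requires 16 cells when the SD equals the difference sought.

**Treatment.** Peptides will be applied 24 hours ahead, at a concentration shown to be nontoxic under stimulation. Each coverslip assigned to stimulation will receive 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Start times will be staggered, and recording windows will be short and equal.

**Measurement.** We will patch neurons under 30 µm in sodium-isolating solutions containing 500 nM tetrodotoxin, alternating treatments within each day. Series resistance compensation will be 60–80%. From −70 mV, we will apply 100 ms steps from −60 to +60 mV in 10 mV increments. Conductance will be Gmax = Imax/(Vtest − Vrev), using peak current density, the voltage at that peak, and the sodium reversal potential of our solutions.

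**Validity.** Stimulation must increase conductance in scramble cells before any negative finding counts. The tetrodotoxin-resistant increase can be modest, so our pilot will examine total sodium conductance. Prior evidence is sparse, and this pilot will also inform the minimum effect, which we will fix in advance.

**Decision.** We will declare activity if the culture-adjusted confidence interval shows a reduction relative to stimulated scramble. We will declare failure if a valid assay excludes the minimum effect, and otherwise repeat. A reduction at rest will prompt tests for toxicity or direct block.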